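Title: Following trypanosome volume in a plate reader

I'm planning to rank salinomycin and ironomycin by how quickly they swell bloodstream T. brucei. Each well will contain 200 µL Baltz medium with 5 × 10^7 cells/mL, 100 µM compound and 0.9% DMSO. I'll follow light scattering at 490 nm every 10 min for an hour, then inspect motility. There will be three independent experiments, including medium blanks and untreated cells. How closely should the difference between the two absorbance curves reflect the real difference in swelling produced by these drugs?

Let's start with where turbidity swelling assays come from: suspensions of mitochondria and red cells. They rely on membrane-bound particles that stay intact and constant in number while incoming water lowers their refractive contrast. Bloodstream trypanosomes have no rigid wall and take up water when an ionophore loads them with sodium, so we expect absorbance to fall. They also change from slender to rounded, which makes the signal nonlinear in volume. To reverse our ranking, though, these closely related drugs would have to produce quite different shapes at equal volume, which is unlikely. Lysis would also lower absorbance, so we should look for ghosts during the motility check and use the earlier readings if we find them.

Could the DMSO change volume itself? At 0.9% we have roughly 130 mM, but it crosses membranes quickly, so the osmotic transient should be over well before ten minutes. Substantial permeabilisation generally needs much more, and both drugs have the same solvent exposure.

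What about the medium? This many cells will release acid, shifting any phenol red in a way the blanks cannot follow. However, 490 nm lies near the dye's isosbestic point and the medium is buffered, so we expect only a small contribution over an hour.

We can therefore expect the difference between the curves to reflect the real difference in swelling well enough to rank the drugs. After blank subtraction and comparison with untreated cells, the earlier, steeper fall identifies the faster drug, within our ten-minute resolution. Converting that fall into a percentage volume change would require calibration.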